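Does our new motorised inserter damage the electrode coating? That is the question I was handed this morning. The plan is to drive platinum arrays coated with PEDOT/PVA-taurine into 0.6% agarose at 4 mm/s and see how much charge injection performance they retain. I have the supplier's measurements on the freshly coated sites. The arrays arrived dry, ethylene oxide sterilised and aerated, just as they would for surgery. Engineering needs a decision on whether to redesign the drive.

Retention needs the right denominator. If I divide by the supplier's figures, I will charge the inserter for whatever was lost during drying and sterilisation, and we might redesign a good drive. A processing loss is likely even where storage capacity still agrees with the paperwork. Its size is poorly established, so I have to measure it here.

Before anything touches agarose, I will rehydrate the arrays fully in buffered saline and establish their present limits. Using charge-balanced biphasic pulses at the supplier's phase width, I will turn up the amplitude until the cathodic phase ends at −0.6 V versus Ag/AgCl after subtraction of the access voltage. Amplitude times phase width over geometric area gives each site's limit, and the array mean becomes my denominator.

Next I will insert the arrays dry, let them rehydrate, and measure in the gel and again in saline after removal. An uninserted array will control for that extra drying. I expect little further change. I will also inspect for detachment, which good readings cannot exclude, and tell engineering that agarose can miss failures that occur in tissue.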